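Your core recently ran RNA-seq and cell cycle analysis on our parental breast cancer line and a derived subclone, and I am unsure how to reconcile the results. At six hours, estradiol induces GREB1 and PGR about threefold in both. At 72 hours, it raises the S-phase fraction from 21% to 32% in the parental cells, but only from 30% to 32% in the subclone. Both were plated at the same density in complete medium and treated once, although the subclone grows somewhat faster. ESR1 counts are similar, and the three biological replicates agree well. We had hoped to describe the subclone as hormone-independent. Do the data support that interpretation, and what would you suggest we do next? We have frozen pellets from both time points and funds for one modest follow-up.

Not yet. The subclone has a higher baseline S-phase fraction and gains little from added estradiol, but complete medium already supplies estrogen. It could be hormone-independent, or it could be sensitive enough that this background drives maximal proliferation. GREB1 and PGR induction shows that the receptor works and isn't saturated, but not whether growth needs it. Also, in unchanged medium these cells can build up secreted factors that raise baseline growth and blunt the estradiol response. The faster subclone may have conditioned its medium more, or been crowded, by 72 hours.

I would spend the money on one growth experiment. Deprive both lines for three to five days in phenol red-free medium with 5% charcoal-stripped serum, then compare vehicle, estradiol at 1 pM, 10 pM and 1 nM, and 100 nM fulvestrant with and without 1 nM estradiol. Use three biological replicates, seed sparsely, refresh every two days, and count on days zero, three and six to compare growth rates. Since the conditioning effect varies among subclones, add wells in complete medium at about 10,000 cells/mL, with vehicle or 1 nM estradiol, either left unchanged or fully replaced daily, and count on day three.

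If the subclone stalls without estrogen and recovers with it, it remains dependent, and recovery at lower doses than the parent indicates hypersensitivity. Growth without estrogen that fulvestrant blocks suggests ligand-independent receptor activity, while growth despite fulvestrant supports receptor independence. If daily replacement restores its response in complete medium, conditioning was probably masking it.

Keep the pellets, since they cannot test withdrawal, but compare baseline estrogen-response and E2F genes in your existing RNA-seq. For now, I would write that the subclone shows "a reduced proliferative response to added estradiol 72 hours after a single dose in complete medium."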